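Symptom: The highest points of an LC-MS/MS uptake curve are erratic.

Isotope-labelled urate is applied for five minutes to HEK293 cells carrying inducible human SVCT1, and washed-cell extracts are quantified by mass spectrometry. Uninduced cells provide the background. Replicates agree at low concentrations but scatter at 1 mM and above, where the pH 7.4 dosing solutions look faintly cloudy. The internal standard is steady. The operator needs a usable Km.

Suspect undissolved urate, and remake the whole series in sodium-matched buffer containing 20 mM CAPS at pH 10. Although dianion formation and alkaline stress suggest a heavy loss on paper, SVCT1 takes up urate about as well there as at pH 7.4 over five minutes.

Modest differences have not been excluded, so first measure background-subtracted uptake of 10 µM urate at both pH values. If the results agree and the monolayers stay intact, continue up to 1.5 mM and state the pH beside your constants. If not, keep to soluble concentrations at neutrality.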